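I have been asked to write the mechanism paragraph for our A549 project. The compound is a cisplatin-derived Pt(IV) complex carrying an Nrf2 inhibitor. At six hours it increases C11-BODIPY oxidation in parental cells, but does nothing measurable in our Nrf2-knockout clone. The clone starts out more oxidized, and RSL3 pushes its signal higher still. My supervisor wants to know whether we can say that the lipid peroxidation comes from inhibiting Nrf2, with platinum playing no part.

I cannot say that yet. Neither payload comes off until the complex is reduced, and deleting Nrf2 can lower SLC7A11 and cystine import, which may slow reduction. The clone could be missing active drug as well as the target. Its high baseline fits either explanation, and RSL3 only tells me that the dye has room to rise.

First, I will give both lines vehicle, prodrug, free cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin skips reduction, which ligand-free Pt(IV) would not. If it works in the clone while the prodrug fails, I should suspect uptake or activation.

Next comes the experiment that decides the matter. In each line I will measure total cellular platinum for uptake, and intact complex and freed inhibitor by LC-MS for release. I will sample at 2, 6, 24 and 48 hours, since activation might only be late. Similar uptake with less release means impaired activation. If both match, the lost response supports Nrf2 dependence.

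For context, I will report peroxidation baselines beside fold changes, measure absolute glutathione with and without treatment, and calculate depletion as 1 − treated/vehicle. No glutathione value can settle activation, because protein cysteines may do the reducing in cells.

I will also add Nrf2-overexpressing cells, which test the target without depriving the drug of reductants. A smaller but persistent response would suggest partial dependence. If the inhibitor alone lowers Nrf2 targets without oxidizing lipids, I will call it a possible platinum sensitizer.

Labs disagree about whether Pt(IV) drugs need glutathione, so ours may be unaffected. I can check by depleting it in parental cells with buthionine sulfoximine and repeating the uptake and release measurements. For now, my paragraph will say only that the six-hour response is absent in the knockout.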